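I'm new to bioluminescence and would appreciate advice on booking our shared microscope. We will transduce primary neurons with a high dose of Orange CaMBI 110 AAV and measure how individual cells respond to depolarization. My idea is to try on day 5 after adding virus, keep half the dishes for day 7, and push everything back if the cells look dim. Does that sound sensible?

Treating later as safer works for many reporters, but it makes all three of your choices err late. Overexpression drives Orange CaMBI 110 into puncta, and neurons containing them lose most of their bioluminescence and stop reporting stimulation, although they still fluoresce. With a high dose, much of a culture can be affected by day 5.

Book day 4 instead. Replace the day 7 reserve with a separately timed transduction, so that your backup is equally young when used. Never postpone for dimness until you have checked fluorescence. Weak but even labeling may need another day. Punctate labeling means you need a new culture, recorded earlier or given less virus.

The exact day is not firmly established, so tally punctate cells at high magnification daily from day 3. Go ahead when labeling is diffuse and a sister dish produces detectable light that climbs with high potassium. For more signal, use a high-aperture objective, remove the emission filter and bin 2×2. Screen out punctate neurons before analyzing responses, and report the percentage lost.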